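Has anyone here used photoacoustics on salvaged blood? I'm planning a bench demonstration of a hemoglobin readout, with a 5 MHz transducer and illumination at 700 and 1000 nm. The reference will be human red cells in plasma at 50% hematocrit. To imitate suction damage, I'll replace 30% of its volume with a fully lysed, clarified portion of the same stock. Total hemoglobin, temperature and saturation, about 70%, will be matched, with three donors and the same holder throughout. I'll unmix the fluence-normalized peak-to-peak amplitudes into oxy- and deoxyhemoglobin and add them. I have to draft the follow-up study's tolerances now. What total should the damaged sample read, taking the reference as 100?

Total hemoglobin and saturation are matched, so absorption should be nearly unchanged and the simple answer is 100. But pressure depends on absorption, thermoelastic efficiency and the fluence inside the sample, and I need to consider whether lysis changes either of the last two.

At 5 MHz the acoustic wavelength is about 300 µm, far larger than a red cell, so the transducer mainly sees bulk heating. But is that heating distributed in the same way? At 700 and 1000 nm, blood at 50% hematocrit scatters far more than it absorbs. Lysis removes scatterers and lowers the refractive contrast around those that remain. That could weaken the buildup of light near the surface, and dividing by incident fluence would not correct it. In a dilute, nearly transparent sample I would worry less, but here matched absorption does not guarantee matched amplitude.

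That is as far as deduction takes me. In concentrated blood mixed with its lysate, the loss has been found experimentally to be large, with apparent total hemoglobin falling about one percent for each percent of cells lysed. The readout effectively tracks intact cells. Whether scattering accounts for all of this is unsettled, and the rule rests on a small body of evidence, though under conditions much like yours.

Replacing 30% of the volume takes intact hematocrit from 50% to 35%. Since the amplitudes fall at both wavelengths, the unmixed sum falls with them, while saturation can still look reasonable. You could easily conclude that hemoglobin had been lost during clarification when it was all still there.

I would write the tolerances around 70, provisionally 60 to 80. Check that against each donor's paired samples, with an independent hemoglobin assay alongside, before fixing the limits.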